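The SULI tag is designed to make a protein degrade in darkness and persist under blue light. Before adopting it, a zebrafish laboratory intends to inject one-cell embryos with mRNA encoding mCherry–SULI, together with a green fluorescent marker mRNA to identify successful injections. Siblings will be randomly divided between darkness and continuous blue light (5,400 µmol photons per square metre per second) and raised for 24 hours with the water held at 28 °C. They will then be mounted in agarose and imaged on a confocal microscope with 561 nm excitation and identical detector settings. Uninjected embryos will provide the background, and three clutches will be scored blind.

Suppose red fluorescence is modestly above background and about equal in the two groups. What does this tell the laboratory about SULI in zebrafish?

Red fluorescence reports SULI's protection only if the light leaves mCherry and the embryo otherwise unharmed. Could this illumination do that? It is roughly 1,400 W/m², more than twice the visible photon flux of full sunlight, all in the blue. Although mCherry absorbs blue weakly, a day at that intensity could bleach much of it and injure the embryos, reducing protein production even at 28 °C. Both effects lower only the lit group's signal and could cancel real stabilisation.

Equal fluorescence therefore cannot tell the laboratory whether SULI works in zebrafish. They should repeat with roughly a hundredfold less light, include untagged mCherry in both conditions, and check that development is normal.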